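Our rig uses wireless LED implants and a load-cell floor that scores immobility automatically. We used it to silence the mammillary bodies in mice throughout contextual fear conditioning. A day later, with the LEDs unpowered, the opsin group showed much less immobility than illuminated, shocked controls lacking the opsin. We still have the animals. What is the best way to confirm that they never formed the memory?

**Best answer:** Most people would first repeat the unlit test, but that misses memories whose retrieval requires the manipulation. Hippocampal somatostatin silencing during shocks can leave fear that reappears upon renewed silencing, even in a novel context. Mammillary silencing can restore freezing in the training context, and might work only there.

Test both contexts in counterbalanced order, without shocks, with LEDs off for two minutes, on at training settings for three, and off for two. Reversible freezing, absent in your controls and opsin mice trained unlit, reveals memory. Results vary between laboratories, so verify this on your rig.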